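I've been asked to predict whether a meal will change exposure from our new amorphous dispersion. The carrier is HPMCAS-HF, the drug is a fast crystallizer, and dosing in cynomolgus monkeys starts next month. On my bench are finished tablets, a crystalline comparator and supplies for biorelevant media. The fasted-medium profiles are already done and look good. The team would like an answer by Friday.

Ordinarily I'd run FeSSIF-V2 at pH 5.8 and stop, but that samples only the favorable end of a fed monkey's intestinal range, about 5–6. Lower down, this carrier barely dissolves and the drug may crystallize within it. I'll therefore compare both products at 5.0, 5.5, 5.8 and 6.0 over five hours and X-ray the leftovers. If my dispersion loses supersaturation at 5.0–5.5 and contains crystals while the comparator holds steady, I'll flag smaller, greatly delayed fed exposure. Precedent is sparse, so fed versus fasted dosing must settle it.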